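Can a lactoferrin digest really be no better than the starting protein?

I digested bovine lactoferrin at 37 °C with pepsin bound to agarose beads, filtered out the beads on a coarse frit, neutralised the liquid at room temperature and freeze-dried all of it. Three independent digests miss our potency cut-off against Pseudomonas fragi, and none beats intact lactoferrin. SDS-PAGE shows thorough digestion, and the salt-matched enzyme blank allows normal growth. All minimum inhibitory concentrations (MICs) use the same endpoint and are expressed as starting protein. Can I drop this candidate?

Best answer: Yes, you can drop it for this organism.

The time to distrust a weak result like this is when the pepsin was inactivated by heating, typically at 80 °C for 15 minutes. That treatment can remove most of a crude lactoferrin digest's antibacterial activity. Lactoferricin withstands it, but the mixture may owe its effect to other components. A heated digest that misses a cut-off therefore deserves a retest, with the reaction stopped by raising the pH to 8.0.

You ended digestion by removing the beads, and your material never went above 37 °C. There is no heating loss to recover, so comparing ways of stopping the enzyme would not help your decision.

Your other checks are in order. You tested the whole hydrolysate, confirmed digestion, controlled for enzyme and salt, and repeated the preparation. The outcome is also plausible, since intact lactoferrin can equal or outperform its digests, and susceptibility varies widely between species.

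Report the MICs with your endpoint and preparation details, limit the conclusion to P. fragi under these conditions, and move on.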